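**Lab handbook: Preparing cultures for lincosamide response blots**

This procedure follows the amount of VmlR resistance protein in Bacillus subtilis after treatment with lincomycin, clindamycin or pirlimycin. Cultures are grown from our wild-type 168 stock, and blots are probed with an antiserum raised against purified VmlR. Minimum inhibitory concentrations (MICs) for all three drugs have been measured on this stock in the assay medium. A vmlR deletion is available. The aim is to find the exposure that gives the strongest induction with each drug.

The usual approach is to dose at fractions of the wild-type MIC, which can fail when the cells being blotted carry a tagged resistance protein. A tag may weaken protection against one analogue while sparing another, so such work needs parent, tagged and knockout MICs on every drug. Here the antiserum detects the unmodified protein in the very strain whose MICs were measured. There is no tag to validate, and the existing values apply.

1. **Prepare a dose series from each drug's recorded MIC.** Use twofold steps from half the MIC to below 1% of it, because induction may peak well before growth slows.

2. **Split one exponential culture among the treatments.** Include a solvent-only control and use the assay medium. A common starting culture keeps growth phase from being confused with a drug response.

3. **Record growth at every dose.** These drugs inhibit translation, so a weak band at a high concentration may reflect a general fall in protein synthesis.

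4. **Harvest after the same interval and load equal total protein.** Otherwise, differences in exposure time or cell mass could look like differences in induction.

5. **Include a lane of deletion lysate.** This identifies the VmlR band among any others that the antiserum recognises.

6. **Quantify within the linear range.** Normalise to a total protein stain and compare with the solvent control. Saturated bands would flatten the peak you are trying to locate.

7. **Choose a working dose for each drug separately.** Read its blot alongside its growth curve, since related compounds need not induce best at the same fraction of their MICs. Confirm the choice with independent cultures, and report both the concentration and its fraction of the MIC.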